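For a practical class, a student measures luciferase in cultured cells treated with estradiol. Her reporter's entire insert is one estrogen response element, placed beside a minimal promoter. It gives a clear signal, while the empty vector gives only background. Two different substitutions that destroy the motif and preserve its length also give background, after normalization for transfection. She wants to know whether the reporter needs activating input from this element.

1. What should she check first? She should check whether any enhancer would remain without the site. None would, because the element is her entire insert.

2. When would agreeing substitutions mislead? Within larger enhancers, local damage may disable a remainder that works after regional deletion, or deletion may remove both activator and repressor. Inversions and neighboring mutations help distinguish these. Her insert has neither a remainder nor neighbors.

3. What should she conclude? The element supplies required activation in this reporter. Two substitutions make an accidentally created repressor site unlikely, so she needs no further constructs.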